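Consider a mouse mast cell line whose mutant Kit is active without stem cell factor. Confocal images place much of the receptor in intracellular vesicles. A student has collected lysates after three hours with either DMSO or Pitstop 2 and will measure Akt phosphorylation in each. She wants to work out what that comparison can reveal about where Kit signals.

Signal roughly equals receptor amount multiplied by activity per receptor, so testing location requires a constant amount. Amount depends on supply and destruction. Clathrin blockade apparently redirects Kit into filipin-sensitive uptake, accelerating destruction within three hours. Her comparison therefore changes both factors.

It follows that both routes must close. Apply 50 µM Pitstop 2 with 1 µg/mL filipin for three hours, then calculate:

R = (mature Kit/loading control) in treated cells ÷ the same ratio in vehicle.

Require R near one, plus surface staining. Because findings vary, verify rescue against each drug alone.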